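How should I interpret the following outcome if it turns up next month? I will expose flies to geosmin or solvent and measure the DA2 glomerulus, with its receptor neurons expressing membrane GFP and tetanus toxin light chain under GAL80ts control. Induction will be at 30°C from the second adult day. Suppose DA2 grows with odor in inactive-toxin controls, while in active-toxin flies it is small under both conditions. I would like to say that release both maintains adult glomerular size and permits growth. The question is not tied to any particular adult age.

Most people would first divide each odor group by its solvent group and report that silencing abolishes growth. That calculation hides your most important observation, which is that DA2 is already small without odor. Tetanus toxin can damage olfactory receptor axons even when GAL80ts confines it to adults, so injury could account for both the small size and the missing growth.

Inspect the GFP-labeled axons before making either claim, and look for the mildest induction that demonstrably blocks output. I would proceed as follows.

1. Rear active-toxin and inactive-toxin flies together at 17°C, and treat them identically throughout.
2. Leave the adults at 17°C for eight days, which your question allows. Younger flies seem more vulnerable, for unknown reasons.
3. Shift them to 27.5°C for about four days of geosmin or solvent. Cooler induction seems less damaging, probably because less toxin is made. The evidence on age and temperature is anecdotal and comes from a different receptor driver, so treat these settings as a first try.
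4. Image DA2 projection neuron responses to geosmin in flies on the same schedule. A weaker driver might leave transmission working at this temperature.
5. Have someone unaware of the groups score axon continuity and measure raw DA2 volume. Compare the solvent groups directly as well as comparing the odor effects.
6. If axons are damaged in both genotypes, suspect heat, overexpression or genetic background. If damage is limited to active toxin, try still older flies or a lower temperature, then repeat the transmission test.

If the axons are intact, output is blocked and growth is still absent, keep that schedule and conclude that growth needs release. If damage disappears only as transmission returns, the axons might need release for maintenance, but this experiment cannot separate that from toxin injury. In that case, hold both claims until you have tried another silencing method.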